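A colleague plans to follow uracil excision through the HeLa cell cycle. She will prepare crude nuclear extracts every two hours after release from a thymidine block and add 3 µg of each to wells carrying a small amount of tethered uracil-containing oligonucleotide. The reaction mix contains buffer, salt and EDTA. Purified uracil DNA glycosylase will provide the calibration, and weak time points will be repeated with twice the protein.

Doubling the protein may backfire. In such wells, active HepG2 extract blocks the reaction, probably by covering the substrate with other proteins. Higher loads read lower while purified standards behave normally. Including 1 µg/ml herring sperm DNA from the start reveals the activity.

HeLa may behave similarly, so she should first run loads from 0.25 to 6 µg with and without this competitor, alongside purified enzyme and uracil-free substrate. If uracil-specific cleavage rises and the standards hold steady, she should add it to all samples and standards and run the time course at a load where activity is proportional to protein.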